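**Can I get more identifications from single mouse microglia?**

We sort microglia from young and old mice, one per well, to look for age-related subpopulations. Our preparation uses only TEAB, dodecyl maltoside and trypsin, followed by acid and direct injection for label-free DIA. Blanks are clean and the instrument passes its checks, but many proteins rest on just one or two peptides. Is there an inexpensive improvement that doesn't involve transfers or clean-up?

**Best answer**

Try dithiothreitol (DTT) in your master mix, with no alkylation afterwards. Filter your current results for cysteine and you will probably find almost nothing, because those peptides are tied up in disulfides or oxidized. Instrument tuning won't fix that. DTT frees the thiols, and the acid you already add keeps them that way, so you avoid the extra handling and side reactions of iodoacetamide.

Here is a reasonable, though unoptimized, protocol:

1. On the day, combine 100 mM TEAB (pH 8.5), **1 mM DTT**, 3 ng/µL trypsin, 1.5 ng/µL Lys-C and 0.01% dodecyl maltoside. Lys-C helps with sites trypsin skips. That little detergent can suffice, and you needn't precoat the wells.
2. Collect each cell in 1 µL of this mix.
3. Hold at 50 °C for two hours without letting the wells dry. Use a robot for dispensing and incubation if you have one.
4. **Acidify right away** to around pH 2 with 3 µL of 0.5% TFA, keep cold and inject from the plate.
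5. **Untick fixed carbamidomethylation**, including when predicting your library. Otherwise the software looks for the wrong masses.

Think in terms of 15–20% more precursors and perhaps half that gain in proteins. Reports from different labs are mixed, so verify it on your microglia. Put cells from a narrow size gate into 0, 0.5, 1 and 2 mM DTT on one plate and randomize the queue. Leave out match-between-runs and multi-cell reference runs, which can make the conditions look alike. Pick the least DTT that gets cysteine precursors to their plateau without costing identifications or adding missed cleavages.

If you still see no cysteine peptides, recheck step 5, then make new DTT. If they dwindle with time in the autosampler, they are probably reoxidizing, so measure the pH and shorten the wait. Don't bank plates without testing stability. You will need alkylation if the peptides ever go back to neutral or basic pH, and you should skip DTT if you are studying native disulfides.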